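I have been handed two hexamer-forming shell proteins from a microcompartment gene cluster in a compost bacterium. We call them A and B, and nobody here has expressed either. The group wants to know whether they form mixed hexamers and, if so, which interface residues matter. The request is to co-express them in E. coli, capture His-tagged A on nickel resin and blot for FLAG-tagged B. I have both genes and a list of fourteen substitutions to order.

The substitutions should wait. I could put both tags on the C-termini, but tag position can decide whether mixing is easy to see. If my parent construct barely gives a band, every mutant inherits that handicap, and I will have little range for measuring losses.

Synechocystis CcmK3 and CcmK4 are the warning. C-terminally tagged CcmK4 appears to be proteolysed, and same-end tagging weakens the partner signal, so that pair needs N-terminal His on CcmK4 and C-terminal FLAG on CcmK3. That evidence is qualitative and the same-end penalty is unexplained, so I must find the arrangement for my own proteins.

First, I will express A and B separately with a short tag at either end, looking for insolubility and extra bands. An insoluble subunit stays in, since its partner may rescue it.

Second, and most important, I will co-express all four arrangements in parallel: both tags N-terminal, both C-terminal, His-A with B-FLAG, and A-His with FLAG-B. Each gene gets its own T7 promoter and terminator. I will start with growth at 37°C and induction with 0.2 mM IPTG for three to four hours.

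Third, I will include His-tagged A co-expressed with FLAG-tagged A. This shows what efficient mixing looks like on my blot.

Fourth, I will examine each eluate for bait on a stained gel before reading the FLAG signal. An aggregating partner can drag down a soluble bait, and a blank lane without bait cannot show incompatibility.

The arrangement with intact, abundant A and the strongest B signal becomes the parent for all fourteen mutants. To confirm that A and B share a hexamer, I will isolate that species by native mass spectrometry and dissociate it into monomers. Even then, I will not have shown that it enters native shells.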